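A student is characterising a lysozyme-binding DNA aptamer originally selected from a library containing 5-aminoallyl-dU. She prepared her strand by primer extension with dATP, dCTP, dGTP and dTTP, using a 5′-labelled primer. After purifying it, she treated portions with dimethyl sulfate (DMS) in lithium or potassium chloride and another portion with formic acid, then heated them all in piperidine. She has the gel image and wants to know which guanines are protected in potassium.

Each band arises when a reagent damages a base and piperidine breaks the backbone there. Formic acid removes purines, giving cuts at A and G. DMS methylates guanine N7, giving cuts at G. Destroying residue n leaves a labelled fragment of n−1 nucleotides, so successive bands trace the cleavable residues from 5′ to 3′ up the gel.

The count therefore depends on what the probed strand contains. When 5-aminoallyl-dU is present, it cleaves in both reactions and must be counted in both kinds of lane. This strand was made with dTTP, however, so it contains ordinary thymine, whatever the original library held. The usual reading is right.

Assign the ladder as A+G and the DMS lanes as G, with gaps at C and T. Anchor the numbering on a distinctive cluster, because the shortest fragments may be lost. Subtract background and normalise to total lane signal. Since lithium disfavours quadruplexes, it supplies the reference, and protection at each guanine is 1 − (potassium intensity / lithium intensity). Values approaching one indicate strong protection.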